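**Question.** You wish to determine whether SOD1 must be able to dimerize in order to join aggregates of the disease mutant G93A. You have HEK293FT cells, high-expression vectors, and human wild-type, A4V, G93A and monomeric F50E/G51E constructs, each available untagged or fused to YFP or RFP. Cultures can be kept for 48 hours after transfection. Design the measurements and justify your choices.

**Model answer.** The design removes one ability from a protein and asks whether a second survives. This works only if the alteration does not itself produce the signal used to score the second ability. An isolated subunit may be prone to aggregation, so its arrival among insoluble material need not mean that anything brought it there.

F50E/G51E presents this difficulty. Despite an almost native structure when purified, the untagged monomer is comparable to A4V in detergent insolubility after 48 hours of overexpression in HEK293FT cells, probably in part because it lacks dimer stabilization. Finding it in a pellet with G93A could make dimerization seem dispensable even if it were essential.

I would first express the untagged monomer alone and calculate its aggregation index, pellet over supernatant, against wild type and A4V under identical conditions. Expecting a high value, I would compare it with and without G93A at 24 and 48 hours, using detection that distinguishes the variants. I would treat differences as evidence of influence, without assuming a constant background.

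To test association, I would co-express fluorescent fusions, apply 0.1% saponin for 30 minutes before fixation, and score monomer remaining in G93A inclusions. Each fusion would also be expressed alone, and the tags exchanged, with disagreement between arrangements counted as inconclusive. Human monomer fusions alone look soluble and wash out. That gives the imaging a low background, but I would never cite it to validate the pelleting assay.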